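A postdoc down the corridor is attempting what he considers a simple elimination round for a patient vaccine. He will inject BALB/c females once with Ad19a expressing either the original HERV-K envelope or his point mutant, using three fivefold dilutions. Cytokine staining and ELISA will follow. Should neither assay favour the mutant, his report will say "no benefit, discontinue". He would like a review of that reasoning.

An envelope mutant that looks no better than wild type in Ad19a-immunised mice, at several doses, can induce stronger T cell and antibody responses as mRNA, and stronger antibody responses as adjuvanted protein. His rule could therefore eliminate the more immunogenic antigen.

The cause is unsettled. Abundant antigen in each transduced cell or the vector's innate stimulation might mask the mutation, or the tie might reflect a dose ceiling or the missing boost. Changing format is useful in all four cases, which makes step 2 the essential revision.

1. Check for a ceiling by diluting both vectors until the wild-type response clearly drops. If the constructs separate there, rank them at that dose. Otherwise, continue.
2. Compare them as mRNA in lipid nanoparticles, starting with about ten mice each. Give 1.5 µg intramuscularly for both prime and boost, as 50 µL in each hind leg. Measure antibodies by ELISA and IFN-γ/TNF-α double-positive splenic T cells after 5 hours with peptide. Expect weaker responses than with Ad19a, and use wild-type mRNA as the comparator. An alternative for antibodies is 5 µg of transmembrane ectodomain protein, injected subcutaneously in 100 µL of 1:1 AddaVax:PBS, with serum tested at 1:50 on cells expressing wild-type envelope.
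3. Because the vaccine is meant for patients, put the existing vectors and an empty control on donor-matched human monocyte-derived dendritic cells. Begin at a multiplicity of infection of 50, and read surface antigen and viability at 48 hours. Vectors that tie in mice can differ in these cells, although this assay measures no immune response.
4. Report any advantage under the format that produced it. A win as mRNA does not demonstrate a better adenoviral vaccine or better tumour protection.

For a tie that survives dilution, his report should read "retain the mutant and compare with wild type as mRNA".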